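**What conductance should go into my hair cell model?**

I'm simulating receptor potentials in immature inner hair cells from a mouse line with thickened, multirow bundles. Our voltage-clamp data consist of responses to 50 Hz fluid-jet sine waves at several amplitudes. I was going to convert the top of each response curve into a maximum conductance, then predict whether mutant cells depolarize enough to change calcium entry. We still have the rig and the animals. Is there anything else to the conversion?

**Best answer**

The conversion is g = Imax/(Vhold − Erev), but the top of your curve may fall short of Imax. A jet can leave parts of a thick bundle barely stimulated, and more pressure may pull it apart before all its channels open. Your model would then understate mutant depolarization.

Collect new sweeps in both genotypes, ordered as burst, excitatory offset, identical burst. Keep the sine amplitude below the level that separates rows. Try a 100 ms offset toward the tall edge, initially about 25% of peak sine drive, and edge it upward until burst two stops gaining. Drop anything recorded after the bundle splits or the current stays depressed.

Now take R, the mean peak-to-peak current of burst two divided by that of burst one:

- Values above one point to current that the sine wave missed.
- Values near one, with flattened peaks, support saturation.
- Values below one suggest adaptation, rundown or injury.

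Use the largest reproducible current for g, and simulate higher conductances too, since recruitment may remain incomplete. Evidence for the technique is narrow, so measure your own gain against pairs without an offset instead of borrowing a correction factor.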